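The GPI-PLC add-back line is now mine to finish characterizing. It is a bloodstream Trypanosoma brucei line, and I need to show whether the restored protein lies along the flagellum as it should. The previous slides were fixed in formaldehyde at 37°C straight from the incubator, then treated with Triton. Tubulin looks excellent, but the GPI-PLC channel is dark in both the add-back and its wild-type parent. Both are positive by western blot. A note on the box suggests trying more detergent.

More detergent is unlikely to help. The warm fixative has probably stitched the variant surface glycoprotein coat shut over GPI-PLC, and dissolving lipids cannot undo protein cross-links. Tubulin stains either way, so it gave no warning.

I'll start over with live cells, add five volumes of ice-cold PBS containing glucose and sucrose, then pellet and wash at 4°C. Only then will the cold suspension get an equal volume of chilled 6% paraformaldehyde, for 10 minutes at 0°C. I'll look for a patchy flagellar line that the null mutant lacks.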